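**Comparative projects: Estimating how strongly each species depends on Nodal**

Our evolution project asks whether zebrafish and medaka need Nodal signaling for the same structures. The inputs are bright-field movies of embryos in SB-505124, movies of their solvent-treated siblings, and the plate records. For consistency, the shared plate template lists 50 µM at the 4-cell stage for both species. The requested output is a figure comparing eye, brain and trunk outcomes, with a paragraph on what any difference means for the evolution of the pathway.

A figure made straight from this template could wrongly suggest that medaka need Nodal to hold together at all. Medaka dosed before the blastula stage are apt to disintegrate, but the cause is unknown, so that outcome cannot establish an evolutionary difference in Nodal's role. Obtain interpretable embryos first.

1. **Audit the stage at dosing.** Withdraw medaka treated during cleavage from the anatomical comparison, because debris says nothing about individual organs. Keep the zebrafish, for which early treatment is appropriate.
2. **Rear replacement medaka without drug.** Separate the eggs with forceps and plate them, chorions intact, at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. This carries them through the vulnerable period.
3. **Admit only visible blastulae to treatment.** Expect stages 10–11 some 6–8 hours after fertilization. Younger embryos risk destruction, while gastrulae have already responded to Nodal.
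4. **Expose them continuously to 7.5 µM.** Medaka need only about a seventh of the zebrafish dose. The stock required equals final volume times final concentration over stock concentration, so 12 mL takes 9 µL at 10 mM. Run solvent-matched siblings as the baseline.
5. **Collect a frame every 5 minutes between about 8 and 45 hours of age, at 28 °C.** Stopping before late segmentation would understate the defects, which are hard to see past the yolk, droplets and filaments.
6. **Plot survival and anatomy separately.** Pooling them would inflate apparent severity. Intact medaka should show somite loss, severe central nervous system defects and commonly cyclopia.
7. **Verify the conditions in our strain.** They have not been widely tested or optimized. Try several stages at several doses, and adopt the lowest reliable dose at a stage the embryos survive.
8. **Compare which structures are affected, stating both regimens.** Because timing and dose differ, a difference in severity alone does not show that one species depends more on Nodal.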